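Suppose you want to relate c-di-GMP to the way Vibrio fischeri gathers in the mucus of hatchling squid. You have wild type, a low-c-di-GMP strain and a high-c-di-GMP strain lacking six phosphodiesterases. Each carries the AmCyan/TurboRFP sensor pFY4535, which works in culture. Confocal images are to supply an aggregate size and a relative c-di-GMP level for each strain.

**1. What would these images suggest about the high strain, and would it be true?**

They would suggest that it aggregates poorly, because with pFY4535 it appears in squid as small, diffuse groups. That conclusion would be false. Labeled with constitutive GFP, the same strain forms aggregates larger than those of the low strain. Good performance in culture does not prevent this distortion in the animal.

**2. Where should the size measurements come from?**

They should come from separate squid given bacteria with only a constitutive label, such as GFP on pVSV102. Do this for all three strains, keeping dose and imaging time the same as for the sensor animals. Record aggregate areas and counts at 3 hours, including zeros.

**3. Which host c-di-GMP readings should you report?**

Report them only where a strain's sensor aggregates resemble its GFP aggregates in area, number and compactness. For those strains, outline aggregates in AmCyan, subtract each channel's background, and divide TurboRFP by AmCyan. The high strain's abnormal groups may not represent normal aggregates, so leave its reading out.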